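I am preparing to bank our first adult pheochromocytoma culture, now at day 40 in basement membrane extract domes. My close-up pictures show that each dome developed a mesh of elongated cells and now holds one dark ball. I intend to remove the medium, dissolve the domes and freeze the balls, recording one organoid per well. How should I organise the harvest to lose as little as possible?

Look at the surrounding plastic before removing anything. Each ball is probably the dense cluster left when the mesh contracts. Organoids in these cultures can arise outside the matrix from about two weeks, so you could freeze the cluster and throw the organoids away.

1. Tile-scan each well from wall to wall at 4×, through the dome's depth, and check structures at higher magnification.
2. Count outside organoids, inside organoid-like structures and dense clusters separately, using a fixed size threshold. Exclude clusters from the yield.
3. Save the medium, which may carry loose organoids, and rinse the surrounding floor into the same tube.
4. Only then dissolve the dome. Give the dense cluster its own labelled tube, because its role is unknown even though it expresses similar markers.
5. Rescan the empty well and compare recovery with your count.

Compare an aliquot with the original tumour for synaptophysin, chromogranin A, SOX10 and nestin. These handling precautions rest on limited observations, and recovery after freezing is unproven, so thaw a test vial before relying on the bank.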